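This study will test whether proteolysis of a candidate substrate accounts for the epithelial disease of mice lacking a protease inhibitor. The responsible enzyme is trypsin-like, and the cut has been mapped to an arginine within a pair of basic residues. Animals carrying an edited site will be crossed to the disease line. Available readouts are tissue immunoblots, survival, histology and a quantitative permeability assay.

The primary allele will carry glutamine at the P1 arginine only, since also replacing the adjacent residue may add little resistance while causing a loss of function that mimics the disease. Further substitution will require substantial residual cleavage in tissue. Before rescue is analyzed, otherwise normal homozygotes will be compared with wild-type, substrate-null and protease-null animals on survival, histology and permeability. An allele resembling the substrate null will be excluded, regardless of normal expression, localization or dimerization. This validation is mandatory because support for the design comes from just one protein.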